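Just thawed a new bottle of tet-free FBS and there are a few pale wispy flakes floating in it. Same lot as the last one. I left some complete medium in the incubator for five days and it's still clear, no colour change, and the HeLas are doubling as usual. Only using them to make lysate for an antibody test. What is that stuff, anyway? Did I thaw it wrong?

It's almost certainly fibrin, often with a little precipitated lipoprotein. Some fibrinogen remains in serum after processing, and it comes out as pale wisps on freezing and thawing. The amount varies between bottles, even within a lot. With medium that stays clear for five days and HeLas growing normally, there's no reason to suspect contamination, so go ahead and make your lysate.

You probably didn't thaw it wrong, since flakes can appear even with careful handling. You tend to get more if the bottle goes straight from the freezer to 37°C, sits warm for a long time or thaws without mixing. Heat inactivation and repeated freezing also encourage them. For the next bottle, thaw overnight in the fridge, finish at room temperature with an occasional gentle swirl, and freeze 40 to 45 mL aliquots in 50 mL tubes.

The flakes are harmless to leave in, and your usual PBS washes before lysis will take most of them away. If they bother you, let them settle or spin the serum at about 400 g for five minutes and use the supernatant. Any filtering is best done after diluting it into medium, because neat serum clogs membranes quickly. Don't try to dissolve them with a long spell in the water bath, which usually produces more precipitate.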